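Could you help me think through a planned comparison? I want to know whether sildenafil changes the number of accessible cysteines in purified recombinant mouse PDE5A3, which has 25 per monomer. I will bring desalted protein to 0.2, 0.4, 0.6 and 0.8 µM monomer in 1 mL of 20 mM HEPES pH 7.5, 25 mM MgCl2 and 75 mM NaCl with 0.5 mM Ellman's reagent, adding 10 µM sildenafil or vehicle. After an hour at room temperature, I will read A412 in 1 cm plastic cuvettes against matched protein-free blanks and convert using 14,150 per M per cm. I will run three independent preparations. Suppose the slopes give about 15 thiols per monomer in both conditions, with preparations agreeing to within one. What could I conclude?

I'll start with the signal. Fifteen thiols per monomer gives 3 to 12 µM product, or absorbances of about 0.04 to 0.17. That is measurable, and the reagent remains in at least fortyfold excess.

Could the chemistry skew the count? At pH 7.5 the product is essentially fully ionised, and HEPES and these salts should shift its absorptivity by only a few percent, roughly half a thiol, equally in both conditions. Reagent hydrolysis is slow and is covered by the matched blanks, while a constant offset drops out of the slope. I see nothing there large enough to alter the comparison.

I also wonder about the hour, since a cysteine that sildenafil merely slows could still react completely. That limits the claim to an endpoint count, with reaction rates being a separate question.

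I would conclude that about 15 of the 25 cysteines react under these conditions, and that 10 µM sildenafil causes no net change at a resolution of roughly one per monomer. The absolute number is as accurate as the protein concentration. The other ten are unreactive, though not necessarily in disulfides, and the result remains compatible with sildenafil binding or changing the conformation.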